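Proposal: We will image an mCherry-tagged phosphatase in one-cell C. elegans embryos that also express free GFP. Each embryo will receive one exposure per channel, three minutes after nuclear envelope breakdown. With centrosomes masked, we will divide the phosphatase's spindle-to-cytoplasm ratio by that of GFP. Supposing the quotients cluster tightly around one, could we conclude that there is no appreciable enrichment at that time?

Review: Many readers will ask about photobleaching, but single exposures leave little opportunity for it.

I looked harder at the division, which trusts a reference to do nothing. Any baseline that moves in the same direction as the test subject conceals part of the effect. Psychologists meet this when a supposedly neutral nature video, watched alone in dim light, itself produces detachment and makes their deliberate induction look weak. In these embryos, dextran is such a baseline: it gathers in the spindle region after breakdown, so dividing by it can cancel real enrichment.

That error requires a reference that accumulates, however, and yours is free GFP, which does not. Its ability to enter intact nuclei is harmless, since you are measuring a level after breakdown and not an entry time. Quotients close to one would support your conclusion for that time point. Proceed as written.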